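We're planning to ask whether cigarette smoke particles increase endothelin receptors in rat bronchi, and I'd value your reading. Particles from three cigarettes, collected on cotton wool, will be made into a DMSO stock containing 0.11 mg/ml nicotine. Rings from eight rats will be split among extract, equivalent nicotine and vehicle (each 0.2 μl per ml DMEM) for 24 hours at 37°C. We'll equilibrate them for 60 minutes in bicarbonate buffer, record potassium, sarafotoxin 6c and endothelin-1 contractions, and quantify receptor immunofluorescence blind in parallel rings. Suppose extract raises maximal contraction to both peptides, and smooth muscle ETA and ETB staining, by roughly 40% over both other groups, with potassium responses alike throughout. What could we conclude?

The first thing to consider is what you would see if the particles did nothing. A day in culture can itself alter endothelin receptors, and DMSO can affect contractility. However, all groups share the culture period and just 0.02% DMSO, far below usually troublesome levels, so neither explains a 40% difference. Matching potassium responses also argue against generally stronger muscle.

Smoke residue fluoresces and could imitate staining, but the stock is diluted 5,000-fold and the tissue is washed. Fluorescence also couldn't increase contraction. An extract-treated section without primary antibody would show any small contribution.

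Endothelin-1 activates both receptors, so its larger response could partly reflect ETB unless the preceding sarafotoxin has desensitised it. That limits how you apportion the contraction, but you have separate staining evidence for ETA.

You could reasonably conclude that DMSO-soluble smoke particle constituents increase smooth muscle ETA and ETB receptor protein and enhance endothelin receptor-mediated contraction in cultured rat bronchi. Nicotine alone at the matching concentration, about 22 ng/ml, does not reproduce the effect. Which constituents are responsible, and whether they increase receptor synthesis or slow its removal, would remain open.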